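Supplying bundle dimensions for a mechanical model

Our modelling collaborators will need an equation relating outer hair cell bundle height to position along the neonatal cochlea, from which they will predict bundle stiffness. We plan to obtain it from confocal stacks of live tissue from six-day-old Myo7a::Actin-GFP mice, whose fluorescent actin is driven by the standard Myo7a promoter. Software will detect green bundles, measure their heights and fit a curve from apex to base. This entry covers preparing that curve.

1. Establish coverage before fitting. In this line at day six, inner hair cells express clearly, whereas outer hair cells are faint apically, sporadically labelled in the middle and essentially unlabelled basally. The predicted basal stiffness would therefore rest on extrapolation.

2. Counterstain a few day-six cochleae for the hair cell marker MYO6 and image with fixed settings. This reveals cells that the green channel omits.

3. Divide GFP-positive cells by MYO6-positive cells for each hair cell type in each of the three turns. Pooling would let inner cells mask the gap.

4. Troubleshoot the construct and detection if both types are dim, since inner cells should be clear.

5. If only the outer cells are too dim, try fluorescent actin under CAG with a loxP-flanked stop cassette, activated by Gfi1-Cre. Better coverage is not assured, so repeat the counts and check onset, expression elsewhere and hearing.

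6. Release the equation only for regions with adequately labelled outer hair cells, and withhold basal values until a driver covers them.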